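Moving glioma spheres into serum tests whether a gene keeps the cells stem-like. Cultures with and without the gene both flatten at first. Only weeks later may rare cells that retain it rebuild floating spheres, so a ten-day assay can miss what the gene makes possible.

Staining virus-infected urinary tract lining tests whether it makes the defence enzymes APOBEC3. With BK polyomavirus they become widespread at about three weeks, possibly through delayed interferon signalling, and a first-week harvest misses them. The mechanisms differ, but in each case the observer leaves before the event.

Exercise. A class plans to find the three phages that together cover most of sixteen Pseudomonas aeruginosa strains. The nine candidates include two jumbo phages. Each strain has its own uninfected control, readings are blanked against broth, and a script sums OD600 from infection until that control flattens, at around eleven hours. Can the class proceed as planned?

Solution. Look at what ends the observation. It is a milestone unrelated to how long the slowest candidate needs, so eventual successes can be logged as failures. The script's endpoint matches the short serum assay and the early harvest, while lysis matches the spheres and enzymes. Because some jumbo phages lyse only after the control is stationary, the class could omit the very phage that covers most strains.

Change the run and script first. Sum every curve over 0–24 hours, divide by its control, and accept ratios below 0.8 if that is outside the controls' spread. Tabulate speed separately as the first cumulative crossing of 0.8. Choose the trio for complementary coverage, with late lysers eligible.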